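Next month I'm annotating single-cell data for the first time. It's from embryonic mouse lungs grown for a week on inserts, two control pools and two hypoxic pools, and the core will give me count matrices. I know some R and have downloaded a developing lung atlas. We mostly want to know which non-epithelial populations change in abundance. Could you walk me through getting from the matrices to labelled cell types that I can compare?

I'd use Seurat, transferring atlas labels and checking them against markers.

1. Filter each pool separately, starting around 500 genes minimum and 10% mitochondrial reads maximum, checking that hypoxic cells aren't disproportionately lost. Run scDblFinder.
2. Merge, normalise and cluster (30 PCs, resolution 0.5). Use Harmony if matching types separate by sample.
3. Run SingleR against the nearest atlas stages.
4. Confirm epithelium (Epcam), endothelium (Cdh5, Emcn), immune cells (Ptprc), fibroblasts (Tcf21), smooth muscle (Myh11), pericytes (Pdgfrb, Cspg4) and mesothelium (Upk3b, Msln, Wt1). WT1, ALDH1A2 and KDR can stain unreliably in week-old lung cultures. Their transcripts may mislead too, so check several genes in controls before calling mesothelium or endothelium missing.
5. Recluster the non-epithelial cells. Cultured cells match atlases imperfectly, so keep doubtful labels broad, and treat hypoxic or cycling clusters as states.
6. Plot each type's share of non-epithelial cells per pool, and compare with propeller.

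Your replicates are the two pools per condition, so treat shifts as leads and confirm them by staining, with markers validated in control explants.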